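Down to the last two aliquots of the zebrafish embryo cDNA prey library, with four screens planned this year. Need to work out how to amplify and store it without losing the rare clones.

I'll amplify one aliquot once, on plates, and make enough for all four screens and spares. The other stays untouched at -80°C. Plates matter because fast growers take over in liquid culture.

Assuming this is a plasmid library in E. coli, my plan is as follows:

1. Look up the original number of independent clones and aim for at least three times that many colonies, preferably five to ten. Amplifying cannot restore clones already lost.
2. Thaw on ice and titre dilutions on LB with the vector's antibiotic, holding the rest at 4°C overnight. If it is purified DNA, electroporate 10 to 100 ng portions into high-efficiency cells, pool and titre those instead.
3. Spread 20,000 to 40,000 colonies per 150 mm plate. A million-clone library at fivefold coverage needs 125 to 250 plates, so I'll pour them before thawing. Dilution plates alongside will confirm the real count.
4. Grow at 30°C for 24 to 48 hours, until nearly confluent.
5. Scrape each plate into about 5 ml of LB, pool everything and mix thoroughly.
6. Freeze part in 25% glycerol as single-use 1 ml aliquots, split between two -80°C freezers. Maxiprep or gigaprep the rest without further growth, and aliquot the DNA at -20°C. Allowing up to 100 µg per screen, a milligram is ample.
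7. Compare with a little saved starting material, using insert PCR on about 24 colonies and PCR for a few rare embryonic transcripts. Shorter inserts or more empty vectors would indicate bias.

If the plate count is unmanageable, semi-solid agarose culture is a good substitute.

If the aliquots are pretransformed yeast, I'll use the same coverage on -Leu plates (for a LEU2 prey vector), grow for three to four days, and freeze in YPDA with 25% glycerol at over 2 × 10⁷ viable cells per 1 ml aliquot, checked after a test thaw. That format also suits screening by mating. Any future amplification should start from original or first-round stock.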